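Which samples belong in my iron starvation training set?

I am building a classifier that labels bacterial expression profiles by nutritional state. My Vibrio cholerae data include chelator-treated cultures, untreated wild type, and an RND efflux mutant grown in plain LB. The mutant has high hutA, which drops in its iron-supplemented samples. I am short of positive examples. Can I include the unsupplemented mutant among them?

Leave it out for now, or your classifier may learn envelope stress as starvation. Efflux loss induces hutA through CpxR, and supplementation shuts Cpx down too, so that drop cannot validate your label.

Extract irgA, tonB1 and vibF from your profiles and compute their fold changes against wild type. Then request matching profiles with cpxR deleted in each background. Label the mutant positive only if several Fur targets remain raised without CpxR. If hutA rises alone and needs CpxR, annotate it as Cpx-activated, with no evidence of iron limitation in that medium.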